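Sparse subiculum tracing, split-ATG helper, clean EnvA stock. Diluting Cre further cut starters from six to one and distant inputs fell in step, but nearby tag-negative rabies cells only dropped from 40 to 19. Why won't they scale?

Most likely your local count combines real inputs with a fixed background of directly infected cells. A line through your two points gives about four local inputs per starter plus 15 cells that don't depend on starters. That is only a rough estimate, but it fits the distant inputs scaling properly.

I'd suspect residual Cre-independent TVA. A split-ATG design reduces leak but doesn't eliminate it. Trace TVA admits even perfectly pseudotyped rabies while apparently giving no visible tag and too little G for distant spread. Diluting Cre leaves this untouched because the helper dose hasn't changed.

The test is several mice with no Cre and the same virus batches, doses, coordinates and survival time, since labelling accumulates. Around 15 cells near the track and none far away would settle it. In that case, for future cohorts, dilute the helper three- to tenfold, checking that distant inputs per starter hold up, since G falls too. If they don't, use the lower-affinity TVA66T receptor with G kept high, which may need more Cre to recover your starters.

If those controls are blank, the next candidate is missed starters, either weakly tagged or dead by perfusion. A hidden interneuron starter could add mostly local cells with few distant ones. Amplify the tag with antibody and inspect every section through the site. A control with Cre and TVA but no G will show whether tag-negative cells are being infected directly in a Cre-dependent way.

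If that is clean too, the cells are probably real inputs. Subiculum has substantial local connectivity, and 19 inputs to one neuron is entirely plausible. Individual starters vary widely and neighbours share some partners, so you'd need several animals per dilution before concluding that scaling fails.

Your distant counts remain usable, but treat raw local counts as upper estimates. Subtract the measured control mean, rather than the extrapolated 15, from local counts only, and report raw, control and corrected values. Then check that your conclusions survive subtracting the highest control count. If a brain doesn't exceed that count, keep it in the analysis and report its local labelling as indistinguishable from background. Subtraction can't tell you which individual cells are real inputs.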